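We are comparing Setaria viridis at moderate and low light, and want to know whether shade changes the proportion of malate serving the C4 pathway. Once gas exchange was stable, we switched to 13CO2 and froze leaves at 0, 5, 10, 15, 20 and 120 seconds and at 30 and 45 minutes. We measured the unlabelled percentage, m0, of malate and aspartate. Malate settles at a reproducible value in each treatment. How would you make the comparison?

Base it on the first 20 seconds. A difference between your final values could reflect non-photosynthetic malate that slowly acquired label, so each plateau only sets a maximum for the C4 pool.

For each light level separately, regress malate m0 on aspartate m0, with one point per leaf from 0–20 seconds. Subtract the intercept from 100 to get the active percentage, and compare treatments with confidence intervals. An intercept of 85, for instance, would mean 15% is active. This works because almost all aspartate is photosynthetic, and active malate is assumed to label at a similar rate.

Make sure aspartate heads towards zero in a single phase in both treatments. Inspect the residuals too, especially in shade, where the initial linear window may differ. Leave out the late leaves, which can bend the line.

Finally, put 100 minus plateau m0 beside each regression estimate. The evidence is mixed, and the gap may narrow at low light, where the regression is untested. Check it in both treatments, and never carry a correction ratio from one to the other.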